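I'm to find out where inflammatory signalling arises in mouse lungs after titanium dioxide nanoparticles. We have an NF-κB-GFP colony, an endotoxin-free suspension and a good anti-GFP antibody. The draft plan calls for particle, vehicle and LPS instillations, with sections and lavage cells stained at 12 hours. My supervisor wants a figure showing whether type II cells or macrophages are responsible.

The weak point is what I'd say about an unstained cell. Carbon nanoparticles can leave reporter lungs blank at an exposure that induces epithelial chemokines in wild-type mice, even with LPS staining nicely. I don't know whether titanium dioxide behaves that way, so I want a readout independent of GFP.

First I'll choose the harvest from a time course, keeping early macrophage samples. Every mouse I stain, controls included, also gets a lavage neutrophil count and Cxcl1 and Cxcl5 measured in a spare lobe. Blank LPS slides would send me back to the stain. No rise in anything would send me back to delivery, dose and timing. Particle staining above vehicle would let me pair images with qPCR. Inflammation without staining, or no way to check, means relying on isolated populations.

For type II cells, I'll lavage, perfuse, and fill the lungs with 1.5 ml dispase and 300 µl of 1% low-melting agarose. After 45 minutes at room temperature, I'll mince the tissue and pass it through 100, 20 and 10 µm meshes. Leukocytes come out on anti-CD45 and anti-CD16/32 dishes over 30 minutes at 37 °C, and fibroblasts over another 25 minutes of adherence. I'll keep what floats and verify its purity with pro-surfactant protein C staining.

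Lavage macrophages need two hours to attach, followed by two rinses. I mustn't skip that, since a Tnf or Il1b rise in unsorted lavage needn't belong to them.

Then I'll assay Cxcl1, Cxcl5, Tnf and Il1b in each fraction. Target Ct less the average of Actb and Hprt gives ΔCt. Exposed less vehicle, within that fraction, gives ΔΔCt, and I'll plot 2^(−ΔΔCt). Any negative call needs a positive control, which for macrophages will be 0.1 µg of instilled LPS.

The figure will show inflammatory gene induction by cell type, and I'll reserve the words "NF-κB activation" for populations where I have direct evidence of it.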